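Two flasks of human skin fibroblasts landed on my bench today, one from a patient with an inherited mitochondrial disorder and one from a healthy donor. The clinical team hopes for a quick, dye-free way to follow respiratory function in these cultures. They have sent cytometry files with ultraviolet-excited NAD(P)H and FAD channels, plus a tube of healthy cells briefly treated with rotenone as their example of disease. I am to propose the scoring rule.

That rotenone reference bothers me. A sudden block piles up NADH and pushes FAD/(NAD(P)H+FAD) down, but a lifelong defect need not resemble it. Activated mouse B cells with faulty mitochondrial DNA replication can go the opposite way, retaining near-resting NAD(P)H and showing a raised ratio although they respire less. A rule that says "low means sick" could pass badly affected cells as healthy.

I can't assume fibroblasts reverse too. The B cell evidence is slim, reports from other groups conflict, and this lesion could shift either way.

I'll score the response to a challenge instead. From each donor I need quiescent and growing cultures, my nearest equivalent of resting and activated cells. Aliquots get 45–60 minutes in glucose-free or glucose-containing medium. At a fixed temperature, I'll record both median signals, add oligomycin (starting my titration around 10 µM), and read to a plateau. A clear NAD(P)H increase indicates respiration, whereas little change suggests a defect, even if the starting ratio is high.

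Before anyone relies on the score, I'll test it against oxygen consumption in both lines.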